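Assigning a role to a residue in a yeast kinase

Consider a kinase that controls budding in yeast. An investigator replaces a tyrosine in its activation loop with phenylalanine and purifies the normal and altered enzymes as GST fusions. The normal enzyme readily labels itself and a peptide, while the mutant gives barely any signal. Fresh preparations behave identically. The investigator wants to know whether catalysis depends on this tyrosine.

Data like these usually arise because a laboratory finds a vector that yields active wild-type enzyme and then builds every mutant in it. The comparison looks controlled, but it assumes that the fusion partner affects both proteins equally. In fact, a conservative mutant can be nearly silent with GST and active with MBP while wild type performs well with both. GST dimerization might exaggerate a defect, or MBP might conceal one by stabilizing the protein. Repeating the assay or changing the detection chemistry leaves either influence in place.

The most useful next experiment therefore changes the tag.

1. Produce wild type, mutant and a kinase-dead control as both GST and MBP fusions, working in parallel and making independent preparations.
2. Cleave a portion of each and remove the freed tag. Remember that folding and phosphorylation differences acquired during expression may survive cleavage.
3. Assay autophosphorylation and peptide phosphorylation side by side, using equal molar enzyme concentrations and staying in the linear range.
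4. For every format, calculate (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate). Ask whether formats differ more than preparations do.
5. Conclude that the tyrosine is required in vitro only if all values lie near zero, or that phenylalanine is tolerated only if all show activity. Otherwise, describe a construct-dependent effect and investigate aggregation, stability and activation-loop phosphorylation.
6. Express mutant and wild type from the native promoter in a deletion strain, and confirm similar protein levels. Failure to rescue shows a functional defect, which could be regulatory or catalytic.

The evidence for such reversals is narrow and does not establish which tag better reflects the native enzyme. Until the comparison is made, the investigator can state only that the mutant is nearly inactive as a GST fusion.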